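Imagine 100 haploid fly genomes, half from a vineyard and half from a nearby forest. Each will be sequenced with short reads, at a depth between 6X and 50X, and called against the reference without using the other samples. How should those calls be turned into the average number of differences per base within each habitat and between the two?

In genomes produced this way, sites with missing calls are disproportionately variable. Poor mapping of divergent reads might contribute, but the cause is unsettled and the argument does not need it.

Let a fraction f of sites be called in everyone, with mean diversity a, and let the remainder have mean diversity b. Overall diversity is π = fa + (1 − f)b. Keeping only complete sites returns a, which falls short by (1 − f)(b − a). Every added genome is another chance to lose a site, and in a large panel most variation goes.

To keep those sites, quality-mask genomes individually and define each pair's distance as differences divided by all sites called in both, invariant ones included.

This distance still rises with depth, because shallow genomes look too much like others and especially like the reference. Requiring complete sites weakens that trend while pulling genomes toward the reference, so flatness cannot be the test.

Therefore plot within-habitat and reference distances against depth both ways, and abandon the requirement when per-site diversity falls. Keep genomes past the leveling of the unfiltered curve, average their distances within and between habitats, and report contrasts larger than the leftover slope can explain.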